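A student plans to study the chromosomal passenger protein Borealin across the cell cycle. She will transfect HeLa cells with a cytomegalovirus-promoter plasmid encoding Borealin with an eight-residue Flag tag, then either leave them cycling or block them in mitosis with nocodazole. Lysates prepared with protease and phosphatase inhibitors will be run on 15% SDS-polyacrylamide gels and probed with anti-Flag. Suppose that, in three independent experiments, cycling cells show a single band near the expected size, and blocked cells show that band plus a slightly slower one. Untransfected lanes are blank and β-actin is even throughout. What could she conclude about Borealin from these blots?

Borealin is about 31 kDa, and Flag adds roughly 1 kDa, so a 15% gel is suitable for resolving closely spaced forms. A phosphate adds only 80 Da, but phosphorylation can alter SDS binding and conformation enough to slow a protein visibly. Blank untransfected lanes tie both bands to the construct.

The cell populations also fit the pattern. Mitosis occupies roughly one hour of a 24-hour cycle, so only about 4% of cycling cells are mitotic, compared with a majority after an overnight block. A form making up half the Borealin in mitotic cells would be around 2% of the cycling signal and easily missed.

Tagging and overexpression could in principle create an artificial species. However, the same tag and promoter are present in both conditions, so neither alone explains a band confined to blocked cells. An artefact would itself have to depend on the arrest. Excess Borealin is more likely to outnumber its partners, INCENP and survivin, and leave some protein unmodified, reducing the shifted fraction. That limits conclusions about proportions without undermining the shift.

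Nocodazole also holds cells in mitosis for many hours with depolymerised microtubules, which could exaggerate a modification. Mitotic kinases are active in both arrested and normal mitosis, though, so amplification of a normal event is more likely than a wholly drug-specific one.

She can reasonably conclude that a fraction of Flag-Borealin acquires a slower-migrating form in mitotically arrested cells, most likely through mitotic phosphorylation, and native Borealin probably behaves similarly. The blots do not establish the chemical modification, its site, the kinase or the fraction of native protein affected. Collapse of the upper band with lambda phosphatase, prevented by inhibitors, would confirm phosphorylation. Blotting endogenous Borealin from drug-free mitotic shake-off cells would extend the finding to normal mitosis.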